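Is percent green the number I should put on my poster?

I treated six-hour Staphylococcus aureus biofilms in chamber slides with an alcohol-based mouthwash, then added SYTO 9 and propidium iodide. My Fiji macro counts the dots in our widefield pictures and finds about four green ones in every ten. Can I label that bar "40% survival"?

Best answer: Label it "at most 40% survival among imaged cells", meaning at least 60% damaged. Both limits assume little propidium iodide (PI) staining outside cells.

SYTO 9 also sticks to cell edges, and PI won't dislodge it. Damaged cells that seem to have lost their nucleic acids become PI-negative green rings, which look solid in widefield pictures.

Book a structured illumination session, count hollow cells as damaged, and divide the filled, PI-negative green ones by the total. Not every lab sees rings, so check yours. Back any survival claim with plating.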